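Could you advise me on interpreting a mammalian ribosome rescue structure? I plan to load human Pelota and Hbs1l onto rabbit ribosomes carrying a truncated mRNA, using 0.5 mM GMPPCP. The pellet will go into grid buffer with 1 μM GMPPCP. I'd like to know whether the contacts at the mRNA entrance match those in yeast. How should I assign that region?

A quick assignment from yeast could claim a conserved Hbs1l contact where the density is really a small molecule. Although the support is only anecdotal, preparations like yours can show GMPPCP-like density at the small-subunit latch even after dilution to 1 μM.

List every reagent at its highest concentration, counting GMPPCP as 0.5 mM. Account for Pelota's channel loop, then try the nucleotide in any compact leftover density before the yeast N-terminal domain. If it fits, report a probable reconstitution artifact, mention the assembly concentration, and infer no function.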